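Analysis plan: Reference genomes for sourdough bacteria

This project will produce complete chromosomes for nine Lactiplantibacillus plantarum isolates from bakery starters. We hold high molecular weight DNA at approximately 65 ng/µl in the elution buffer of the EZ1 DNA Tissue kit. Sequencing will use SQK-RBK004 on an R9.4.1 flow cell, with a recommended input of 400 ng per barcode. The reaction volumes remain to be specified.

These extracts are still in EZ1 buffer, which is said to hinder rapid barcoding beyond 2 µl per reaction, possibly owing to sodium azide. Supplying 400 ng would take about 6.2 µl and risk a poorer library. We will therefore combine 2 µl of each extract with 5.5 µl of water, without purification. The resulting 130 ng can suffice for closure, depending on each genome's repeats. Because the limit is unverified, spare barcodes will carry one isolate at two larger volumes and after bead cleanup for comparison.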